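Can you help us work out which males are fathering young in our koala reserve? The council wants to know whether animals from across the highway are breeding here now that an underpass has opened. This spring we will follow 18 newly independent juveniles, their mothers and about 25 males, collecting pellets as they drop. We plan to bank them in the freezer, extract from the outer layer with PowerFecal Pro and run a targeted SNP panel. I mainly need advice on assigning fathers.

A quick analysis of those samples could report no breeding across the highway simply because the true fathers were too poorly genotyped to assign. Pellets frozen and then shaved can lack more than half their loci. Parentage needs loci called in juvenile, mother and male together. If each has a call rate of one third and failures are independent, only one locus in 27 is shared by all three. Software cannot restore the rest, so the decisive step is to wash the surface cells into lysis buffer before anything is frozen.

1. Rehearse on spare pellets from a few animals to set one shaking time and force. Evidence is limited to fresh koala pellets in humid conditions, so confirm performance locally.
2. Carry wide tubes containing 800 µL of CD1. When a firm pellet falls, seal it in one and shake to wash it all over, leaving it unbroken. Soaking is no substitute. Prepare a second pellet separately.
3. Take the pellets out, keep the washes cold and get them to −20°C promptly. Keep them frozen in transit.
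4. Within a month, start the kit with the liquid alone, using an hour at 65°C and seven minutes of vortexing at top speed. Reduce the final 100 µL eluate to 50 µL.
5. Compute each animal's missingness as uncalled loci over panel loci. Check the worst cases and the proportion passing on each side of the highway, and resample failed males.
6. Estimate genotyping error from the duplicate washes, and check that mothers match their young. A wrong call can falsely exclude a father.
7. Run likelihood-based parentage assignment with known mothers, that error rate and an allowance for unsampled males. Report the confidence and number of shared loci for each trio.

Give the council the number of confidently assigned fathers from each side, and list unassigned juveniles as unresolved.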